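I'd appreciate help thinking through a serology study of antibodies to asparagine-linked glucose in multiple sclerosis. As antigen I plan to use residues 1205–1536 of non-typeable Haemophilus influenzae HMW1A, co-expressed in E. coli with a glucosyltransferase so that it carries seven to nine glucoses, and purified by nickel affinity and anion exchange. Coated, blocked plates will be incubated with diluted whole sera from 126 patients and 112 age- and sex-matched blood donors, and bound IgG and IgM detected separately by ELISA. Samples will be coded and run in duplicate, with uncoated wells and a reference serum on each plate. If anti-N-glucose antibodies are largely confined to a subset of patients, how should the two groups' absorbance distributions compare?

Let's follow what ends up in the well. We coat with about 330 residues of bacterial protein carrying only seven to nine glucoses. Whole serum brings antibodies to either part, washing retains both, and the secondary antibody reports them together.

Who has antibodies to the protein? Non-typeable H. influenzae colonises nearly everyone at some point, and its HMW adhesins are common and strongly immunogenic. We should therefore expect them in many donors and patients alike. To obscure our subset, this background need only vary between people as much as the glucose-specific signal, which is likely with so many protein epitopes and different exposure histories. IgG should suffer most, although IgM won't necessarily be clean. Uncoated wells lack the protein, and the reference serum only aligns plates, so neither removes this contribution.

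Residual E. coli material could add signal too, but after two purification steps it should matter less than the adhesin itself.

We should thus expect substantial, broadly overlapping absorbances in both groups, even if anti-N-glucose antibodies really are confined to some patients. There may be a modest patient excess, but a distinct positive subset above negative donors is unlikely. We need the same fragment made without glucosyltransferase, purified identically and coated equally, to compare each serum on both forms. Better still, we can pre-absorb sera with that unglucosylated fragment and measure the remaining binding, confirming that the soluble glucosylated form competes it away. That residual signal is where the patient subset should emerge.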